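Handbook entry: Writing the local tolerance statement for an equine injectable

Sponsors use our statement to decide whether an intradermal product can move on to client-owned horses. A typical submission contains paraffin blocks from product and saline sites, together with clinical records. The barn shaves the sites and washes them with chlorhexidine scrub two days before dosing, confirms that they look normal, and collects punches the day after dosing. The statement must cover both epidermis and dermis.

1. Expect damaged controls. This preparation can leave microscopic ulcers and perivascular dermatitis for days, so the barn's visual check does not demonstrate healing.

2. Request untouched skin, prepared but uninjected skin, and samples from vehicle-only horses. The first two reveal preparation injury, and the last helps reveal systemic effects on saline sites.

3. Grade coded slides by epidermis, papillary dermis and reticular dermis, because a combined grade lets surface damage obscure deeper changes.

4. Average calprotectin-positive myeloid cells in five random fields per dermal layer and compare within horses, because grades can miss differences. Skip epidermis and hair sheaths, since epithelium stains too.

5. Assign ulcers to the product only above the control background. Similar ulcers across prepared sites implicate preparation.

6. If control and product sites are equally ulcerated, write "Epidermal tolerance could not be established." Existing ulcers may hide product injury, so "well tolerated" would mislead the sponsor.

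7. In that event, advise repeating with gentle clipping and shaving just before biopsy. This should limit inflammation but is unproven, so request pilot biopsies.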